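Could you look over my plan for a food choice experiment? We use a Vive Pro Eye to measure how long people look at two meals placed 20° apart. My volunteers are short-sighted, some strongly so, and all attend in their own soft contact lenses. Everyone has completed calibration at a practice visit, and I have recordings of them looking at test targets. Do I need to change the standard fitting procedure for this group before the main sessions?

You can keep the standard fitting. Extra care is needed when glasses frames push the headset's rubber flaps over its infrared illuminators, which can prevent calibration even with a clear picture. Your volunteers wear contacts, so there are no frames to move the flaps, and contact wearers generally track about as well as people needing no correction.

Fit and calibrate as usual at each visit. Use your target recordings to confirm that each eye's error is small enough to distinguish the meals, then go ahead and compare viewing times.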